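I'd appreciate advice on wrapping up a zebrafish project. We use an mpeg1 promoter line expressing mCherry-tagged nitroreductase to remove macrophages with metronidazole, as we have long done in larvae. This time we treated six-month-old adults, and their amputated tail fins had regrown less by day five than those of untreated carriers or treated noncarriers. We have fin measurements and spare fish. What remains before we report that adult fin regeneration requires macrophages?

First find out which cells carry nitroreductase in the adult fin. In adults, mpeg1 lines can also label some B cells and macrophage-like skin cells called metaphocytes. The drug can kill any expressing cell, and neither control tells you which loss slowed regrowth. I cannot predict the proportions in your line, so count them.

1. Collect fins from untreated carriers of the same age and housing, at amputation and during the five days of regrowth.
2. Stain nuclei and identify cells independently of mCherry, using position and markers such as mfap4 for macrophages and cd79a for B cells. Keep unidentified cells as their own category.
3. For each type, divide labeled cells by its total to obtain coverage. Divide labeled macrophages by all labeled cells to obtain specificity.
4. Report that normal regrowth requires mpeg1-expressing cells, naming each substantial population.

If other cells are common, repeat the ablation with a line verified to spare them. Their labeling only makes them candidates, and a defect that remains when they survive would support your macrophage conclusion.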